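Calcium imaging through a mouse's skull is meant to tell us when neurons become active. But when the animal runs, the image can brighten even with a fluorescent protein that cannot sense calcium. Blood absorbs light, and constricting vessels possibly let more through. The camera reports on everything in the light path, and we call it all neurons.

Now let's shrink the sample to one molecule.

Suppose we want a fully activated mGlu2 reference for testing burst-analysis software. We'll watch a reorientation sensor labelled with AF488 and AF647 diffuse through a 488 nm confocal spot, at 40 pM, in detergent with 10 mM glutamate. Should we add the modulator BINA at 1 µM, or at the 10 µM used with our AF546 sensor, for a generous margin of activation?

Notice that we again have a plentiful bystander in the light path. When such a material affects the detected wavelengths, the instrument has no way of separating its share. In the mouse it was blood, and here it is unbound BINA. The physics differs, since blood removes light, whereas BINA adds it under blue excitation, probably by fluorescing. At the higher dose, the brief flashes from receptors sink into that background, and we could fault the software for missing them.

So choose 1 µM. The 10 µM dose belongs with green-excited donors. You couldn't deduce the lower figure, and it rests on one setup, but with saturating glutamate it leaves bursts distinct and the receptor fully reoriented. Then measure a protein-free blank at working power. If your search allows 0.16 ms between photons, that blank should sit well below 6 kHz.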